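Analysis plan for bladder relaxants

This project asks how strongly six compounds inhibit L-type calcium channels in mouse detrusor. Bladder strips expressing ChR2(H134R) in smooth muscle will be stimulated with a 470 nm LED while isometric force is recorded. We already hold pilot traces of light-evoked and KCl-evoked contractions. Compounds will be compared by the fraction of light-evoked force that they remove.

We will first establish where contraction requires L-type channels. In arteries, intense light largely overcomes their blockade, apparently through calcium entry via ChR2, so maximizing force could conceal active compounds. Detrusor needs its own threshold.

Plateau force will be measured across 0.01 to 7 mW/mm², with and without 1 µM nifedipine, confirmed against KCl. From the fitted curves, we will calculate 1 − blocked force/control force and test fresh strips below the highest irradiance yielding 0.95. Because ChR2 can also alkalinize cells, exceeding 0.1 mW/mm² will require evidence of stable intracellular pH.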